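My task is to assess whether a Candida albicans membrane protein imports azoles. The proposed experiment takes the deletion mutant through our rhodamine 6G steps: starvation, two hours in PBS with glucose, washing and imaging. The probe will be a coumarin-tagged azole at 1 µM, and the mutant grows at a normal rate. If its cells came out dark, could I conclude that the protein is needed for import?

That argument would rest on a missing signal, under conditions established for some other molecule. Absence only tells me something if normal cells would give a signal in the same circumstances. A protocol can hold cells in a state where they never visibly accumulate the new probe, and then any mutation seems to abolish uptake.

Here I should expect the parent to be dark too, so I could be naming an importer on no evidence. Rhodamine loads in buffer, but this azole doesn't visibly label C. albicans in PBS, with or without glucose. The probable reason is that it accumulates when growing cells are making ergosterol. Radiolabelled fluconazole uptake in starved cells is no reassurance, since a tracer can detect amounts that I wouldn't see after washing.

I'll dilute parent and mutant 1:50 into YPAD, shake for two hours at 30 °C, then add 1 µM probe for two more. I'll also take a time course, because the probe is an antifungal whose uptake can surge after about 150 minutes, probably from membrane damage. A gap that opened only then might reflect sensitivity to injury. A dark mutant beside a labelled parent at two hours would show reduced accumulation, and I'd test efflux separately with rhodamine before attributing it to import.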